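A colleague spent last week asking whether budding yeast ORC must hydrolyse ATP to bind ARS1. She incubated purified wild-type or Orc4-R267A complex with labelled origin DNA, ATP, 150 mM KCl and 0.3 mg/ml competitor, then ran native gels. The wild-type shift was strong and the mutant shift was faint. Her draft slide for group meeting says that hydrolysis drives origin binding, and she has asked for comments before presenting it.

Repeat the experiment with wild-type ORC plus ATPγS, and hold the slide until those lanes are in. This analogue suppresses hydrolysis while supporting about as much origin binding as ATP does.

The draft assumes that R267A removes only catalysis. Its reputation for normal binding comes from footprinting with less salt and competitor. Under her conditions, ATP should raise wild-type binding about sevenfold and do essentially nothing for the mutant. A faint band is therefore expected even though suppressing hydrolysis leaves wild-type binding intact.

For the repeat, she should give each protein three treatments on the same gel: ATP, ATPγS and no nucleotide. The nucleotide-free mixtures need apyrase before ORC is added. She should also include an Orc1 Walker A mutant and an ARS1 probe with a disrupted ORC site. Expect the remaining R267A binding to be sequence-specific but roughly as weak as that of the Walker A protein. ORC must stay below saturation, and long incubations need a check for slow ATPγS turnover.

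Next, she should use the single-ORC band to calculate shifted/(shifted + free), setting wild type with ATP to 1 on each gel. Dividing each protein's binding with ATP by its binding without gives the stimulation, and a value near one means there is none.

The deciding comparison is between the two hydrolysis blocks. If wild type with ATPγS binds where the mutant fails, the slide should say that R267A impairs ATP-stimulated binding, and the claim about hydrolysis should go.

The defect is documented on only one origin, and salt and competitor have not been separated from assay format, so her own controls matter. She may still validate the mutant for milder buffers. Dissociation rates would need separate measurement. Any follow-up on helicase loading needs salt and ORC titrations, and there ATPγS would also inhibit Cdc6 and Mcm2–7.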